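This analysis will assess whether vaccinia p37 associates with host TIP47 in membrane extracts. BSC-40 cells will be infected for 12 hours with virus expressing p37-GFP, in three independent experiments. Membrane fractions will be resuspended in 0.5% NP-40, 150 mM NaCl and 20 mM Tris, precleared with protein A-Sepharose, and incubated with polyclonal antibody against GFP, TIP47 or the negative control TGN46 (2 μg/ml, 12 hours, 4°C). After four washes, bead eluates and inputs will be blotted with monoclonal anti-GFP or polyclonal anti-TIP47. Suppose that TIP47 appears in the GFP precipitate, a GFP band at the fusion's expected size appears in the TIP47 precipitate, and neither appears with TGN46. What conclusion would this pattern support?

The first consideration is whether antibody cross-reactivity could produce both bands. Polyclonal anti-GFP might capture TIP47 directly, or through some other protein in the infected extract. That would not explain the reciprocal result, in which anti-TIP47 recovers a protein recognized by a separate, monoclonal anti-GFP at the fusion's expected size of roughly 65–70 kDa. A false result would require a second, independent cross-reaction that also gave the right band. This is unlikely, although infection with untagged virus would test it directly.

A second possibility is that immunoglobulin heavy chain, at about 50 kDa, could be mistaken for TIP47, which runs nearby. The TGN46 precipitate receives the same amount of polyclonal antibody, however. Provided that the antibodies come from the same host species, heavy chain would appear in that lane too. Its blank result argues against this, and against general sticking to IgG or beads.

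Finally, the proteins might simply share a piece of membrane. NP-40 at 0.5% dissolves most bilayers, and the negative TGN46 precipitate argues against indiscriminate recovery of membrane fragments. Because p37 is palmitoylated and TIP47 binds lipids, a small detergent-resistant assembly remains possible, as does a bridging protein. Either would affect how the association is mediated, without undermining its existence.

The pattern, reproduced in three experiments, would support a specific association between p37-GFP and host TIP47 in detergent extracts of membranes from infected cells. The reciprocal precipitation and clean negative control make that conclusion sound. It would not by itself establish direct binding or a requirement for TIP47 in virus wrapping.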